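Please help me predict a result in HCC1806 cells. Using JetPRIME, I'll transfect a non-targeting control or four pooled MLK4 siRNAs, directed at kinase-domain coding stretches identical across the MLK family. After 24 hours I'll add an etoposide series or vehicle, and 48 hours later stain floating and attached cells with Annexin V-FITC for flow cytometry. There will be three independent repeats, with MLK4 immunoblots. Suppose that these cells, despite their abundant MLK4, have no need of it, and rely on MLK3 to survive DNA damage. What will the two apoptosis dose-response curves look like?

I first ask what separates the two samples besides MLK4. Both receive JetPRIME and an RNA duplex, so transfection stress should largely cancel. Silencing of other genes will not cancel, because it depends on the sequence.

Ordinarily I would think of chance seed matches, which tend to be weak, are diluted by pooling, and would have to hit a relevant survival gene. Here the problem is much larger. The target stretches are identical across the MLK family, so MLK3 mRNA is a perfect target for all four siRNAs. Pooling gives no protection, and I would expect MLK3 to be silenced about as efficiently as MLK4, perhaps by roughly 70 to 90%.

Could abundant MLK4 mRNA soak up the pool? That is unlikely, because the silencing complex cuts and moves on. Some MLK3 protein may remain at 24 hours, but depletion should deepen during the 48 hours of etoposide, just when the cells need it. Meanwhile, the MLK4 blot will show a convincing knock-down without revealing the second loss.

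I therefore expect the MLK4 siRNA curve to lie above and to the left of the control, with more Annexin V-positive cells at low and intermediate doses. Vehicle values should be similar, and the curves may converge when killing saturates. It will look like MLK4 dependence but be caused by MLK3 loss. I would blot for MLK3 and switch to siRNAs against sequences unique to MLK4, which should give overlapping curves. MLK3-specific siRNA should reproduce the shift, and siRNA-resistant MLK3 should rescue it.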